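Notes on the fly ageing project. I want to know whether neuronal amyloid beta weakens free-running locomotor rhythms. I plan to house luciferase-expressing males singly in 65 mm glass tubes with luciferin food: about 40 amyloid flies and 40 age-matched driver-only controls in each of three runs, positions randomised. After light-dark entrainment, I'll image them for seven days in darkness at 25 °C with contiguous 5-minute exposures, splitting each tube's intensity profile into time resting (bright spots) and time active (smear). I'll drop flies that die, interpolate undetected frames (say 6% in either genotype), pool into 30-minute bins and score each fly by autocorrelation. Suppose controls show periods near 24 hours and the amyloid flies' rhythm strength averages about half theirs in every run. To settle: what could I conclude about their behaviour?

A fly walking at roughly 10 mm per second crosses the tube in seconds, so a 5-minute exposure cannot count crossings. It can still divide time between spots and smear. That fraction saturates only during continuous walking, and 30-minute bins give 48 points per cycle over seven cycles, which is ample.

Fading light could make smears harder to detect. However, a fly eats roughly 1–2 µl daily, against a typical food plug of about 100 µl, so supply should last. Undetected frames amount to about 120 of 2,016 in both genotypes. Even if clustered at the dimmest phase, such similar, small losses are unlikely to halve rhythm strength in one group.

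Amyloid flies might also move less, lowering autocorrelation through poorer signal relative to noise. They would need to be substantially inactive for this to explain a halving, and mean active time in the same recordings will show whether they are.

The supported conclusion is that neuronal amyloid beta expression reproducibly weakens free-running locomotor rhythms, to about half the control score, in surviving males of this age. Activity levels and deaths should be reported alongside. The result does not establish a damaged molecular clock, since impaired output from an intact clock would look the same.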